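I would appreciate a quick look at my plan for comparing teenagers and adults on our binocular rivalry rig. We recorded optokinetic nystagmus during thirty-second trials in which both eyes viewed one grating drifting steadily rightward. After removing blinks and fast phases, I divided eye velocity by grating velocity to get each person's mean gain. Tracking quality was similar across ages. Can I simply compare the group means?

Yes, compare them directly. Nystagmus data need extra calibration when they are used to count perceptual switches, because false alarms and missed events can raise low rates, lower high ones and shrink a group difference. Your grating moved in one direction for both eyes, and your outcome is a velocity ratio, so no switches are being counted.

Keep one mean gain per participant, inspect the distributions, and report the difference between ages with a Welch confidence interval. There is no reason here to scale it up or call it an underestimate.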